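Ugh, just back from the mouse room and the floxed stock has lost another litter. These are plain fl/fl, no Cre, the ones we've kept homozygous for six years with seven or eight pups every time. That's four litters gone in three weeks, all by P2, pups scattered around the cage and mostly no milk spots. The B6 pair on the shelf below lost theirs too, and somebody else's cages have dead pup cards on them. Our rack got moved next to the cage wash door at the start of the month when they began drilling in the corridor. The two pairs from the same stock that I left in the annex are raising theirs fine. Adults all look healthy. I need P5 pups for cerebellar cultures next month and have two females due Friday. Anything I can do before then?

Yes, get those two females into the annex today if the facility allows it. This looks like mothers abandoning litters because of noise and vibration. The timing fits, other strains are affected, and the same stock is doing fine elsewhere. A gentle move late in pregnancy is a smaller risk than delivering beside the drilling and cage wash.

Carry them in their home cages with their nests, rather than using a rattling cart, and choose a low-traffic spot away from the door. If the annex is off limits, ask for the quietest room available, since changing shelves won't escape the vibration. Give each about 8 to 10 grams of paper nesting material, a shelter and easily reached food. Leave any established mate in place and add no new animals. If a cage change is due, do it now and transfer the nest, then card the cages for no changes until you collect the pups.

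After birth, check through the cage wall once a day for gathered pups with milk spots. Ask now about a calm foster mother, ideally a CD-1 or one of your annex females, with a litter within a couple of days of yours. If pups are scattered and empty, foster them straight away. Warm them, rub them with her bedding and reduce her own litter to keep the total similar.

Tell the facility manager and vet today, with the dates and the other affected cages, so they can relocate the rack and check for disturbed lighting or temperature. If losses continue somewhere quiet, have them examine fresh pups.

I'd also set up two or three backup matings in the annex now. Gestation is about 19 days, so P5 pups are roughly 24 to 28 days from pairing. Friday's litters will reach P5 the following Wednesday, so check that against your culture date, as the new matings may be the ones you need.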